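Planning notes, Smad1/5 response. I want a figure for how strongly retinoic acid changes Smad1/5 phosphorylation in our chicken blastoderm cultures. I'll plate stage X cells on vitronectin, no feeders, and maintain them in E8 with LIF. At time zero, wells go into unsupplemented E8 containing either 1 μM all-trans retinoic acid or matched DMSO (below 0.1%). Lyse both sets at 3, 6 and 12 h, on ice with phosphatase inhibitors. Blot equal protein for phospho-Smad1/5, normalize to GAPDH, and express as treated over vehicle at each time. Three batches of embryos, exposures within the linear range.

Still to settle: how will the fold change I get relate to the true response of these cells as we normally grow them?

The main departure from your normal culture is that LIF disappears at time zero. STAT3 signalling will fall, and that could shift Smad1/5 phosphorylation. However, both arms lose LIF together and you compare them at matching times, so withdrawal alone cannot create an apparent retinoic acid effect. To distort the ratio much, it would have to change how responsive the cells are. LIF does not drive Smad1/5 phosphorylation directly, and substantial differentiation generally takes longer than your window, so I would expect any interaction to be modest and mostly at 12 h. I am taking unsupplemented E8 to mean complete E8, with its FGF2 and TGF-β, but without LIF.

The other question is the dose. The customary 1 μM comes largely from cultures containing serum, where albumin carries and stabilizes retinoic acid. E8 has no albumin, so more will be lost to plastic and degradation, although more of the remainder will be free. The receptors respond at nanomolar concentrations, and even a 90% loss would leave 100 nM. Your usual medium also lacks albumin, so this creates no mismatch with normal growth. Fresh dilutions and protection from light should suffice.

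Equal protein loading also assumes that the protein is mostly cellular, whereas stage X cells carry yolk. That should be similar in paired wells from one batch, and GAPDH corrects for modest differences in cellular loading.

Your fold change should therefore be a reasonable estimate of the response in normally maintained cells, with no reason to expect a large bias in either direction. Go ahead as planned, and report it as phospho-Smad1/5 per GAPDH, relative to time-matched vehicle, after a nominal 1 μM retinoic acid in E8 without LIF. It describes the amount of phosphorylated protein, so you would need total Smad1/5 only to claim a change in the fraction phosphorylated.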